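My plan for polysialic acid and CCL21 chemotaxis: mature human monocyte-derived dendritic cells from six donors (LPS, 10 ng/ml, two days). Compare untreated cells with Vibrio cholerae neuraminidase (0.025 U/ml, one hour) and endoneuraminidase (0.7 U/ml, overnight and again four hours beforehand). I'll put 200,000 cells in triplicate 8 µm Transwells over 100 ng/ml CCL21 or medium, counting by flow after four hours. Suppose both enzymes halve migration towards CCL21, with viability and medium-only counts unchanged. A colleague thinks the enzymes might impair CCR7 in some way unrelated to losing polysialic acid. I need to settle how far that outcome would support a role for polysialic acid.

Let's imagine we credited polysialic acid and were wrong. Viability and medium-only counts argue against sick or immobile cells, but neither sees receptor signalling, so damage to CCR7 could slip through. How would it happen?

Vibrio neuraminidase strips sialic acid from many glycans, so alone it would be ambiguous. Endoneuraminidase, though, needs extended α2,8-linked chains and spares ordinary terminal sialic acids. We would need it to have a separate activity, such as a contaminating protease, that happened to match the effect of an unrelated enzyme given on a different schedule. That is possible but unlikely. Trace endotoxin is also a weak candidate in cells already matured for two days with LPS. Their shared substrate is the simpler explanation. And since CCR7 can itself carry polysialic acid, poorer CCL21 signalling after its removal would be part of the proposed mechanism.

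So we would have good support for polysialic acid contributing to CCL21 chemotaxis, without identifying the carrier protein or showing an absolute requirement. Staining would confirm its removal. To answer the colleague directly, we could check surface CCR7 and migration towards CCL19, which uses the same receptor but lacks CCL21's basic tail. We would expect both to be largely preserved.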